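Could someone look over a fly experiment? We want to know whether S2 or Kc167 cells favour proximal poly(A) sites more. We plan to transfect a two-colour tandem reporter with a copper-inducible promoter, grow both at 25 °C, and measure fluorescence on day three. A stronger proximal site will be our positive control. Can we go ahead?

**Best answer:** You are asking DNA outside the chromosomes to speak for genes inside them, across two cell types. A substitute like that can respond properly in each type while making the types look alike. Your positive control could therefore succeed while you wrongly conclude that S2 and Kc167 choose sites similarly.

In mammalian lines, transient poly(A) reporters can hide differences that piggyBac integration recovers. Nobody knows why, so in flies this is only a suspicion, but I'd test it first. Integrate the same reporter in three independent pools per line, and passage under selection until free plasmid is gone. Normalise to a construct without the proximal site, and run your transient version alongside. Also measure endogenous isoform ratios by RT-qPCR. If masking occurs, the pools should show a wider gap, in the direction of the endogenous genes.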